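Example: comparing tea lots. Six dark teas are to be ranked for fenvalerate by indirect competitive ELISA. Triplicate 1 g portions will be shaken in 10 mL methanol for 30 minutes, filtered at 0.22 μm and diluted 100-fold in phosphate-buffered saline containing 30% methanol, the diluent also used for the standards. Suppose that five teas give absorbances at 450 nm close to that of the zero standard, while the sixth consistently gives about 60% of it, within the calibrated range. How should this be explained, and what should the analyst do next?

Let's follow the fenvalerate from leaf to well. It is lipophilic and should dissolve readily in methanol, although some may stay in the leaf, and little should degrade in 30 minutes. It crosses the filter in neat methanol, where adsorption is weak. After dilution it could stick to plastic, but 30% methanol limits that, and the standards share the diluent. These losses would mostly raise absorbance, so they don't explain the sixth tea.

In the well, free fenvalerate occupies antibody, which then washes away instead of binding the coating antigen. More analyte therefore means less colour. We have diluted 1 g into the equivalent of a litre, so 1 ng/mL in the diluted extract represents 1 mg/kg in tea.

What travels with it? Polyphenols and pigments could hinder antibody binding, and we might roughly estimate tens of micrograms per millilitre remaining. However, they would have to remove 40% of the signal in one tea while removing almost none in five others treated identically. Dark teas vary, so this is possible, but those five argue against substantial interference at this dilution. Washing also removes most pigment before the enzyme step. A related pyrethroid could compete too, although it would need either strong cross-reactivity or a much higher concentration.

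The likeliest explanation is that the sixth tea contains fenvalerate and ranks highest. We should interpolate its concentration from the curve, multiply by 1,000 mL/g, check spike recovery and agreement at a second in-range dilution, and confirm identity and amount by GC-MS/MS. The other five should be reported together as below the quantification limit, expressed per kilogram of tea. We cannot rank them, and after this much dilution they could still exceed a residue limit.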